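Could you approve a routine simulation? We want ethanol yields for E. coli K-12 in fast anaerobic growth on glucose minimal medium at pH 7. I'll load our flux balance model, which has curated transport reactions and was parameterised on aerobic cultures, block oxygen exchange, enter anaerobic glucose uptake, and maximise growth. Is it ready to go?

You are changing the kind of system while keeping its calibration, which tends to make the new system resemble the old on paper. Human serum, for example, leads people to expect a large role for one cholesterol transporter that does little with mouse serum, possibly for lack of its preferred acceptor.

In your case, fermenting cells would inherit the large ATP maintenance bill of respiring ones. To meet it, the model can divert too much carbon from biomass into products, promising more ethanol than you will get.

So replace that bill first. It comes to about 70 mmol ATP/gDW/h in fast aerobic growth, versus about 20 anaerobically, almost unchanged by growth rate. Fit a new slope and intercept if you have anaerobic data at several growth rates. Otherwise, try a growth-associated cost near zero and a non-growth-associated cost near 20, varying each. The evidence across labs is mixed, so compare with measured ethanol, acetate and formate before quoting yields.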